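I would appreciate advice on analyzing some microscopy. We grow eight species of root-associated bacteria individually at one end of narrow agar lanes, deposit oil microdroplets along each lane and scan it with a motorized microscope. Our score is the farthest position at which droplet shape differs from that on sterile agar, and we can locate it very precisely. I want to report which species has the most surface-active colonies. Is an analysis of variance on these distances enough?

That analysis would tell you whose surfactant reaches farthest. A droplet down the lane changes only once surfactant arrives, so a species whose product stays near the inoculum may look weak even when its colony is highly active. Finer positioning and extra lanes cannot separate activity from transport.

Set up a second, oil-free lane for each culture, with three or more independent cultures per species. When you scan the first lane, harvest the colony from its partner into 500 µL of sterile water and give it 10 seconds on the vortexer. If biomass differs, consider adjusting the suspensions to one optical density. Lay 20 µL on level Parafilm and record its width at one minute, using water and 1% SDS as references. Greater width indicates greater activity, and no migration along the lane is involved.

Base your claim about colonies on those widths, describing them as water-extractable activity. There is too little evidence to predict whether the order will change, so graph width against lane distance. Recheck species that disagree, and publish both measurements without merging them.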